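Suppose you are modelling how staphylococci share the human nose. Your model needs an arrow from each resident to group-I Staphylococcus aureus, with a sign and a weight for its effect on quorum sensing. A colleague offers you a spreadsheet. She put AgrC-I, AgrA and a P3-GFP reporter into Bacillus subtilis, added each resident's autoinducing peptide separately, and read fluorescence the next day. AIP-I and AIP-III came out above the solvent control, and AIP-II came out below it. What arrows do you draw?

If you drew a positive arrow from group III, your model now has cooperation where the real organisms have interference. AIP-III inhibits group-I agr in S. aureus. Put that receptor in Bacillus, though, and you should expect AIP-III alone to give around two-thirds of the cognate response. Membrane composition might explain this, but that is unproven.

The weights don't travel either. AgrA has activity without any peptide, which can squeeze the whole response to about twofold.

So what do you ask your colleague for? First, get blank-corrected fluorescence per OD600. Subtract the induced solvent control, divide by the cognate peptide's rise over that control, and keep the negatives. Next, have her test every peptide against AIP-I. Anything that goes up alone and pulls the mixture down is a partial agonist, and its real arrow may be negative. Then get titrations.

Most peptides should keep their direction, but too few have been examined to predict all the exceptions. Confirm every arrow your conclusions depend on in an S. aureus reporter, and take its weight from there too.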